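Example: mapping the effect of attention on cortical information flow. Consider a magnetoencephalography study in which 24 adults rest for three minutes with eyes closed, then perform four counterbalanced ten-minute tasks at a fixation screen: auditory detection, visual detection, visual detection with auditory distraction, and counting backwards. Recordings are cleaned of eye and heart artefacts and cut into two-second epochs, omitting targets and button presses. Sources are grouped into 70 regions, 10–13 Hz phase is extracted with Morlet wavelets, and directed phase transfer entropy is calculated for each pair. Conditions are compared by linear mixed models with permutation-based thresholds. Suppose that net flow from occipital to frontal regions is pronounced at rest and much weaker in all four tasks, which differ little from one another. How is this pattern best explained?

The four tasks make very different demands on attention, yet give much the same result. All differ from rest in having the eyes open, and opening the eyes strongly suppresses occipital alpha, which overlaps the 10–13 Hz band analysed.

Could that power change alone alter apparent flow? Phase transfer entropy does not use amplitude directly, but phase is estimated less reliably when a rhythm weakens relative to noise, and unequal signal quality between regions can create a net direction. Here the power change is likely to be large, concentrated at the occipital end, and shared by every task. Artefact cleaning, task counterbalancing and permutation thresholds do not remove it. Coupling may also really change with eye opening or general task engagement, but this design cannot separate those contributions. That would require eyes-open fixation rest and comparisons matched for alpha signal-to-noise ratio.

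The pattern is best explained by eye opening and the accompanying loss of posterior alpha, and it does not establish that attention redirects cortical information flow.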